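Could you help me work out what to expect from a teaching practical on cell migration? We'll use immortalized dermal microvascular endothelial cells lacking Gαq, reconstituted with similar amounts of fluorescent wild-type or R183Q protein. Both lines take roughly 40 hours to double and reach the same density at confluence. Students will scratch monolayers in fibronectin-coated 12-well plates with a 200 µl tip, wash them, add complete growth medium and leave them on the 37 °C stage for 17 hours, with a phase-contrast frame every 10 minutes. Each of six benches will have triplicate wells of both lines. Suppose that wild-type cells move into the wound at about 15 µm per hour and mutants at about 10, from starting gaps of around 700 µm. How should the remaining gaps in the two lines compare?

The detail that stands out is that the cells spend 17 hours in complete medium with nothing to block division, so some of the closure could come from growth. With a 40-hour doubling time, cell numbers could rise by roughly a third at most, and contact inhibition behind the edge will probably hold the increase below that. To create a false difference, though, one line would have to divide appreciably faster or start out more crowded. Yours share both doubling time and confluent density, so division should contribute similarly to each, and any push it gives the edge is already included in the rate of advance. There is no need to add mitomycin C or withdraw serum for this comparison.

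The mutant gaps should therefore finish nearly twice as wide. Both edges move inward, so a wild-type gap narrows by about 30 µm per hour, or 510 µm over 17 hours, leaving roughly 190 µm. A mutant gap narrows by about 20 µm per hour, or 340 µm in total, leaving roughly 360 µm. That is about 73% closure against 49%. Neither should have closed by the last frame, since at steady speeds the wild type would need around 23 hours and the mutant around 35.

Hand-made scratches vary in width, so have students measure the same field at the start and end and compare the distance closed. Dividing the open area by the length of scratch in view gives a good average width when the edges are ragged. They can also plot width against time and halve the magnitude of the slope to recover the speed of each edge. Individual wells will scatter, but a difference of about 170 µm should be visible in most benches' triplicates and clear across the class's 18 wells per line.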